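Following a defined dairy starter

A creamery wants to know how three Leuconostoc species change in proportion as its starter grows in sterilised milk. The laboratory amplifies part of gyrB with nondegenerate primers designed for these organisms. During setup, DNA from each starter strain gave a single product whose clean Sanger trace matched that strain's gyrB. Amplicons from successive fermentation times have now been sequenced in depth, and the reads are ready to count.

Counting only gyrB reads is the usual practice, and it fails when broad degenerate primers also amplify the paralogue parE. That gene can then supply most Leuconostoc reads, so the two counts must be added. Here, however, the primers are specific, and every strain gave a clean gyrB product. There is no parE signal to recover, and the usual calculation stands. Assign the reads to the three species and divide each count by the sample's gyrB total. Check amplification bias with a known mixture, and treat the proportions as semiquantitative.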